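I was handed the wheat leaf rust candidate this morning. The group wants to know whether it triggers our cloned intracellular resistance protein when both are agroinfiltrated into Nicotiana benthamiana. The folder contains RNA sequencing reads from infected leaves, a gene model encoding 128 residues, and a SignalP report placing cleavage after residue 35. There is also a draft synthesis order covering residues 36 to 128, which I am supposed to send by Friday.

I need to change that order, because it stakes everything on one predicted boundary. Thirty-five residues is long for a signal peptide. If the program has overshot by even a few, I could remove something needed for stability or recognition and get a healthy leaf from a real match. Simply switching to the intact protein would leave another gap, since some effectors work only after the signal peptide is removed.

First, I will check the splicing against the reads and order the whole coding sequence, from native start to stop. That gives me a PCR template for every version.

Second, I will run PrediSi for comparison. Disagreement would add to my doubts, but a length above about 30 is already enough.

Third, I will make the full-length construct and deletions of 20, 25, 30 and 35 residues, plus one at any different site PrediSi suggests. Removing k residues means putting a start codon before coding nucleotide 3k + 1, so my shortened inserts begin at nucleotides 61, 76, 91 and 106. All keep the native stop. If money runs short, the full-length and 25-residue deletion come first.

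Fourth, I will put everything in the same binary vector and infiltrate each construct with and without the resistance gene, beside an established recognised pair. I will repeat this on fresh plants.

Fifth, I will accept repeatable necrosis that requires the resistance gene, whichever version produces it. If full length beats the 35-residue deletion, I should suspect that I cut too far. If nothing responds, I will try resistant and susceptible wheat where delivery is feasible, since the host may reveal a weak response.

These spacings come from very limited evidence, and I cannot say how often either failure happens. My panel will show which forms work for this candidate, but it will not establish where the fungus cleaves it.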